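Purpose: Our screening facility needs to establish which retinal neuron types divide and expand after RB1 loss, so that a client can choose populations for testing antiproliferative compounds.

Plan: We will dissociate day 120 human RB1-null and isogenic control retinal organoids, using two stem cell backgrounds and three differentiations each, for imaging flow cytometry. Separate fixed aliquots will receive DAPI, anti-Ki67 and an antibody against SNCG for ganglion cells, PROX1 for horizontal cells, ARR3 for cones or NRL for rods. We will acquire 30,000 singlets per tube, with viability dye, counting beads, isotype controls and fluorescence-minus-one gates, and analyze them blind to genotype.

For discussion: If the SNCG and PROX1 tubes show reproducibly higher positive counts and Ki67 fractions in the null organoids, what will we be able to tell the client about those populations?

By day 120, ganglion cells in retinal organoids are normally past their peak and dying off. A higher SNCG count in our null organoids could therefore reflect slower loss or delayed development, even while the population shrinks. Ki67 would not settle this, because neurons lacking RB1 can enter the cycle and then arrest or die. More cycle entry can even mean fewer cells later.

The same age favors a different population. Maturing cone precursors are particularly prone to proliferate without RB1, and by day 120 they may have had weeks to accumulate and drift from their normal identity. Such cells could express SNCG or PROX1 while losing ARR3. PROX1 also appears in retinal progenitors and some amacrine cells. One expanding population of abnormal cones or progenitors could thus raise both the counts and the Ki67 fractions in both tubes. Since each marker sits in a separate aliquot, we would never see that the same cells carried several of them, and images of rounded, dissociated cells would offer little help.

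Our design does deal with the ordinary artifacts. Imaging singlets makes it unlikely that we would score a neuron stuck to a dividing neighbor, beads separate changes in number from changes in proportion, and two isogenic backgrounds argue against a clonal oddity. But a real change in marker expression would pass our isotype and fluorescence-minus-one controls and could reproduce in every differentiation.

We could therefore tell the client that null organoids contain more SNCG-positive and PROX1-positive cells, with a larger share in cycle. We can be confident that this alone does not establish that ganglion or horizontal cells divide and expand. Abnormal cones are our leading alternative, though that remains a suspicion.

Before recommending either population, we should make two changes. We should add CRX and VSX2 to the SNCG and PROX1 tubes, so that cells with photoreceptor or progenitor features are counted separately. We should also give sister organoids an EdU pulse and repeat the counts about two weeks later, nominating a population only if the cells lacking both added markers carry the label and have increased per organoid.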